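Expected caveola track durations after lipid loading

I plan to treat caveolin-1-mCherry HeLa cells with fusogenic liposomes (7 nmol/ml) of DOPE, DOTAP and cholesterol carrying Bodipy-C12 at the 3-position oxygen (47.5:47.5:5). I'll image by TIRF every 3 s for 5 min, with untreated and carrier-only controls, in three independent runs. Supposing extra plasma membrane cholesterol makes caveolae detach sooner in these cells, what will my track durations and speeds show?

Your durations and speeds will probably be close to those of the carrier-only control, even if extra cholesterol does make caveolae detach sooner.

The reason is where the label sits. A fluorophore on a lipid's tail often leaves its behaviour broadly intact, but Bodipy-C12 on the 3-position oxygen makes this molecule a cholesteryl ester. It lacks the free hydroxyl that anchors cholesterol at the membrane surface and lets it pack alongside sphingolipids. Such esters dissolve poorly in bilayers and tend to end up in endosomes and lipid droplets. Hydrolysis could release some cholesterol, but this occurs mainly inside the cell and is unlikely to enrich the surface much during a short experiment.

Any difference from untreated cells that the carrier control shares would reflect DOPE/DOTAP fusion. To test your idea, load unlabelled cholesterol, adding a trace of side-chain-labelled Bodipy-cholesterol if you need to see delivery, and confirm enrichment with a cholesterol probe. With successful loading, your hypothesis predicts shorter tracks and probably higher speeds as caveolae become less firmly anchored.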